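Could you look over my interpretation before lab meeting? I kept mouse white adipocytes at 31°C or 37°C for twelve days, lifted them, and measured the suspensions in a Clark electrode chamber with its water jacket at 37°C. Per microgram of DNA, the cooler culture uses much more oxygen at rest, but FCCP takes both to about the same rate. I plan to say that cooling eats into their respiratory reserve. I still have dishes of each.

Traces like yours can arise when cool-adapted adipocytes are warmed for measurement. Their resting rate stays well above that of controls, but their advantage under FCCP can vanish, mimicking a spent reserve.

Set the jacket to 31°C, recalibrate the electrode, and measure both cultures. Repeat with fresh samples at 37°C. Subtract the rotenone/antimycin-resistant rate, then compare maxima and reserve (maximal minus basal) within each temperature. If the adapted cells peak higher only at 31°C, warming hid their extra capacity. For lab meeting, present the basal increase and call reserve unresolved.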